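A glowing protein seems proof that a dye reached its intended site. But if the target cysteine is blocked, a long incubation can put the dye on amines instead, and the mislabeled protein may still work in assays.

Chemists meet similar impostors when hydrochloric acid, meant to remove a protecting group, also swaps bromine for chlorine on an electron-rich ring, probably by first reversing the bromination. In each case, a second reaction yields something resembling success.

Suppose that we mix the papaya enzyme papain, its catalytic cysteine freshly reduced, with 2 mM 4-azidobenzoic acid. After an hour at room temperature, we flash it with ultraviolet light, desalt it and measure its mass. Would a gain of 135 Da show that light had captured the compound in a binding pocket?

This reagent is also trusted to react in just one way, so any other product will be credited to that route. Papain's cysteine offers a second target, as the amines did, and light-driven capture could be overestimated.

Millimolar azidocoumarin, another aromatic azide, can modify a highly reactive protein thiol within an hour at room temperature, needing no copper or alkyne. Spectra can show both a sulfenamide, adding the azide's mass minus N₂, and sulfur loss at −32 Da. For papain this is only a suspicion, but that adduct would also add 135 Da. Search an unilluminated sample for both peaks, and check whether omitting the azide or blocking the thiol removes them.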